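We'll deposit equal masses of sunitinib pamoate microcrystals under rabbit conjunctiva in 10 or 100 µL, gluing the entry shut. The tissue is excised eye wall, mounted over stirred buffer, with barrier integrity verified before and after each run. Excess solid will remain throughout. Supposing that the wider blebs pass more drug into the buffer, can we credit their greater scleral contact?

Damaged tissue is the obvious worry, but your integrity checks cover it. A subtler one is that a broader deposit can lose more to competing routes. In living eyes, large blebs of these crystals can deliver less to the retina than small ones, probably because conjunctival blood and lymph sweep more away.

Such removal needs a circulation, and excised tissue has none. Your sealed entry also excludes reflux.

So yes, contact area is the reasonable reading for this preparation. Both depots hold excess solid, and ordinary diffusion carries more through a wider patch of the same barrier. Plot the steady transport rate against bleb footprint and report it as ex vivo permeation.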